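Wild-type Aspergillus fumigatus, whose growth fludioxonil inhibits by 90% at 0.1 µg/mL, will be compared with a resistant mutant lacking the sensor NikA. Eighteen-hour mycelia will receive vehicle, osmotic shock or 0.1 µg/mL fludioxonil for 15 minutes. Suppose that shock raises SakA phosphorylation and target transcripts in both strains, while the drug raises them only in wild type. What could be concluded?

Model answer: One might fear that the mutant's whole pathway is broken, but its response to osmotic shock shows otherwise.

The design removes one component and measures a shared output, an arrangement that can understate the component's role. For that to happen, an alternative route must be active during the test. Fludioxonil does engage one, of unknown mechanism, at around 100 times the concentration giving 90% growth inhibition, and then even the resistant mutant partly responds.

Here, however, the dose equals that inhibitory concentration. It lies in the range, one to ten times, where signaling in such cultures requires the sensor, and there is no residual response to misattribute.

The ordinary reading therefore stands, with no further doses needed. Under these conditions, 0.1 µg/mL fludioxonil activates SakA and induces its targets through NikA.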